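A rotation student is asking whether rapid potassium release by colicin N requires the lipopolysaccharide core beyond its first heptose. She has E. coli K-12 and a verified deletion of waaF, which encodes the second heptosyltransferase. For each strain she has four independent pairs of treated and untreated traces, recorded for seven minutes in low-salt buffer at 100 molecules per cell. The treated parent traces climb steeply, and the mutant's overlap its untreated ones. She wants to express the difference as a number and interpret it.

Each trace arises from background potassium drift plus release through colicin pores. After zeroing at addition, the early treated signal is approximately (d + k)t, where d is drift, k is the colicin-induced rate and t is time. The untreated signal is d × t. Subtracting slopes therefore gives k, and relative activity is k(mutant)/k(parent).

Reading this ratio as receptor dependence requires that the mutation really remove the structure. That can fail when the deleted gene supplies a precursor, as galU does, because residual receptor may support nearly normal efflux. It is also unsafe to assume a flat trace from growth results alone.

Here the deleted gene encodes the transferase itself, so the second heptose and everything built on it cannot be attached. The strain has also been measured in the actual assay. The ordinary comparison is therefore right.

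She should calculate the ratio for each of the four runs and report its mean and spread. A value indistinguishable from zero supports the conclusion that rapid release requires core beyond the first heptose at this dose and duration.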